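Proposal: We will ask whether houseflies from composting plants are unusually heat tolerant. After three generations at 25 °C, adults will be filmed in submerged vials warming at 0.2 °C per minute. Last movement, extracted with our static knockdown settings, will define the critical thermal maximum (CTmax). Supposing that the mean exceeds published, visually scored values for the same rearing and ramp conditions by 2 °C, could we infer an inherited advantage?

Review: Acclimation to the compost would be the standard objection, and three generations of common rearing reasonably answer it.

However, the comparison changes the measuring method along with the population, and that method was calibrated for another task. A detector seeking the final event runs early when it misses weak signals and late when it accepts noise, and different tasks can favour different failures.

In warming water, artifacts after coma probably outweigh missed twitches. Stray detections ten minutes late would generate your entire 2 °C, making ordinary flies look adapted.

The inference would therefore be unsafe. Static settings can overestimate ramp CTmax even when they place static knockdown far too early. This rests on one apparatus, so measure the direction on yours, for this assay. Recalibrate with dead flies carried through the whole ramp, and review the footage wherever last movement trails well behind the collapse in activity. Include a reference population, score a subset of both by eye, and test for a method effect and a method-by-population interaction. Only validated values should be set beside the published ones.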